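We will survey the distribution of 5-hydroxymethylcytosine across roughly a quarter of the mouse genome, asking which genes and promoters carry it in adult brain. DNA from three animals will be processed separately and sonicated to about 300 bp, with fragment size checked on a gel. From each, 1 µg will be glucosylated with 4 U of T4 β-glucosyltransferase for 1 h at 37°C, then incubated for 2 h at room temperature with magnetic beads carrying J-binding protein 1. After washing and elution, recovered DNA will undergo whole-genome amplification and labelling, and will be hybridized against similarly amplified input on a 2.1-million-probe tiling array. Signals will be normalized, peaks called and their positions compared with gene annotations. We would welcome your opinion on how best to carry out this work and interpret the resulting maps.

Adult brain is rich in 5-hydroxymethylcytosine, so the target should be plentiful. The weak step is capture. J-binding protein 1 naturally recognizes base J, a glucosylated thymine derivative, and binds glucosylated hydroxymethylcytosine considerably less well. A 300 bp fragment will often carry only one or a few such sites, so washing could leave little specific DNA relative to what sticks to the beads.

Whole-genome amplification would conceal that failure, turning trace background into ample material with sequence biases that can be called as peaks. Amplified input will not cancel biases from the beads or from scarce template, and all three animals could share the same artefacts.

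Before amplifying, measure recovery of hydroxymethylated, methylated and unmodified spike-ins by qPCR, alongside a pull-down without glucosyltransferase. Confirm candidate loci by glucosylation-sensitive restriction digestion and qPCR.

As designed, the maps could largely reflect background and should not be used to assign the mark to genes. Proceed to arrays only with strong, enzyme-dependent enrichment, and otherwise switch to biotin-based chemical capture or antibody immunoprecipitation.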